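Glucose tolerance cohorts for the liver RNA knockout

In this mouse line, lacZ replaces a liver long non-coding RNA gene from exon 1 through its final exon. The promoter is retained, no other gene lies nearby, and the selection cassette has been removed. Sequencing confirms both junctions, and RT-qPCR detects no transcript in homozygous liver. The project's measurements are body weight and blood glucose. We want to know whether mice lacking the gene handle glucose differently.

Use the line as it stands. Extensive replacements beginning in exon 1 call for caution when staining is used to locate expression, because they can remove a gene without reporting it. Hotair is the one direct example. This project takes no measurement from lacZ, and a full deletion is the surer null.

1. Intercross heterozygotes, so that mutants and wild-type controls share litters and genetic background.

2. Genotype by PCR for both the targeted and wild-type alleles, which distinguishes all three genotypes.

3. Match groups for age, sex and diet, since each affects glucose handling.

4. Weigh the mice and run the approved tolerance test blind to genotype. Keep fasting duration and time of day constant to limit variation.

5. Confirm transcript loss in liver collected at the end, to verify the animals actually tested.

6. Compare weights and glucose curves between genotypes, accounting for sex and litter, and report differences as effects of the deletion.

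Neither a staining pilot nor a second reporter allele is needed for this question.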